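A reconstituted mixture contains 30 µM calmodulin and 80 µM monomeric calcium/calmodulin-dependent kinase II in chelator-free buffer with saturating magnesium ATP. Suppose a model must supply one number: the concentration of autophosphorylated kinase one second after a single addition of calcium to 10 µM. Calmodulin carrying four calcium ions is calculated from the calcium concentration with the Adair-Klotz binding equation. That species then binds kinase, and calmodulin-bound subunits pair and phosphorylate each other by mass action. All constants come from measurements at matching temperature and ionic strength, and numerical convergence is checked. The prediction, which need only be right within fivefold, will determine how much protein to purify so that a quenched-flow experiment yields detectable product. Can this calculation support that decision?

The calculation reports phosphorylation arising from calmodulin with four calcium ions bound, whereas the experiment will register phosphorylated kinase however it arose. Matched constants and numerical convergence dispose of errors from assay conditions and integration, and saturating ATP removes nucleotide supply as a concern. What remains is whether the model describes the species actually in the tube.

The Adair-Klotz equation takes free calcium as its input. Here, 10 µM is the total, added once with nothing to replenish it, and 30 µM calmodulin presents 120 µM of binding sites. Even perfect packing could give only 2.5 µM fully loaded calmodulin. If 10 µM is entered as the free concentration, the equation yields several micromolar or more, and tight binding by excess kinase can draw that toward the full 30 µM. This is up to twelve times what the calcium allows, before a pairing step whose rate depends on the square of the bound kinase concentration. A few micromolar of contaminating calcium would not close the gap.

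The obvious repair is to solve for free calcium, so it matters whether that would suffice. With one ion per twelve sites, free calcium should fall to around a micromolar or below. Cooperativity acts mainly within each lobe, so most bound calcium should sit in pairs on the higher-affinity C-terminal lobe, with very few molecules carrying four. Partly loaded calmodulin binds kinase more weakly, but 80 µM kinase favors even weak association. Those complexes can support some phosphorylation and can acquire more calcium while bound, since kinase raises calmodulin's calcium affinity. Because they could outnumber the fully loaded form by orders of magnitude, they may supply most of the product, yet the model assigns them none. The equilibrium assumption also misses the early transient, when the fast N-terminal lobe takes calcium before losing it to the slower C-terminal lobe.

Thus the calculation risks a large overestimate as written and a large underestimate if only free calcium is corrected. Nothing ensures that these errors cancel to within fivefold.

It should not set the purification scale. That number should come from a kinetic model that conserves total calcium and lets partly loaded calmodulin bind kinase and contribute to phosphorylation.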